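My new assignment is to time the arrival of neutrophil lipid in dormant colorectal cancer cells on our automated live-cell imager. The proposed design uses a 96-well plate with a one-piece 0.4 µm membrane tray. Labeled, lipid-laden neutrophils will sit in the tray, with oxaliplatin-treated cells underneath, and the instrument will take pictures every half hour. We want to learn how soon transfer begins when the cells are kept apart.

The imager changes how often I look, but the tray is still a 0.4 µm insert. With these two cell types, label can show up through conditioned medium and fail to show across that barrier. I could record a beautifully sampled flat line and mistake it for a need for contact. The precedent is just qualitative fluorescence in this one system, so I have no rate or effect size to expect.

I'll reserve a second plate without a tray for unfiltered medium from the same labeled donors. It will also hold final-wash and probe-only wells. I'll check neutrophil viability at collection, because a rising trace might be leaked dye or debris. If the wash wells glow, washing gets fixed first.

Should only the medium plate brighten, I'll image one batch both unfiltered and filtered through the tray's membrane material, at matched volumes and times, with a matching probe-only pair. If filtering costs no signal, I'll look at dose and timing, since the medium might simply supply more label.

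I'm booking the imager for both plates, and I'll call a trace lipid transfer only after an isotope tracer agrees.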